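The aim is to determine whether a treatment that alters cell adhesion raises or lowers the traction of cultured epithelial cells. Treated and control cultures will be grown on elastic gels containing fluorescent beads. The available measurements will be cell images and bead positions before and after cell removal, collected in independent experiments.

Traction maps come from cells deforming their gel, and that pull can depend on sheet closure. Controls may weaken severalfold on closing while treated cells hold steady, so one matched coverage cannot establish a general direction. This pattern is not widely tested, and we will check for it directly.

Both groups will run concurrently at about 80% and 100% coverage, with equal culture and exposure times. We will calculate E = ln(treated/control traction) per coverage, report E_100% − E_80% with a confidence interval across experiments, and plot absolute traction to identify which group changes.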